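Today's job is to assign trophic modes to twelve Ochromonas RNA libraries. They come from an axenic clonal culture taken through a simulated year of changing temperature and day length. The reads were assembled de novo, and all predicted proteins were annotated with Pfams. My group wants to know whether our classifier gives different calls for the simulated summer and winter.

Would I need a second taxonomic database here? That matters when a species is picked out of community RNA by sequence similarity, because holes in the reference can pass for silent genes and change the call. But this culture contains one organism, so no transcripts are lost to species binning. I can go ahead normally. I will sum expression by Pfam, check completeness, keep the model's features with zeros for missing ones, apply the scaler fitted during training, and compare the summer and winter predictions.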